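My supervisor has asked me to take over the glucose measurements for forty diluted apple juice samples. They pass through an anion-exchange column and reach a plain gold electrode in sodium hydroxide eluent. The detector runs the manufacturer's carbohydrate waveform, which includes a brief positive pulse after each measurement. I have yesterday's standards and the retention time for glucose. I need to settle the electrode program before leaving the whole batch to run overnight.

Since one electrode will see every sample, its cleaning has to suit the metal that oxidizes the sugar and the products left there.

I would be wary of a positive step on a Pt/Ni electrode in neutral buffer, where platinum generates hydroxide and NiOOH consumes glucose. Gluconate is thought to stay attached to the oxidized nickel in that system, and even 0 to +0.2 V versus Ag/AgCl harms reuse. There I would start with a minute at −0.2 V between scans.

My detector has no nickel, however. Glucose reacts directly on gold, and the eluent provides the alkalinity. Brief anodic cleaning is well established for this surface: the positive pulse clears adsorbed products, and the waveform's reducing step removes the gold oxide to restore active metal. I have no reason to insert a long negative hold, which would also leave gaps in the chromatogram.

I will keep the manufacturer's waveform, run fresh standards, and place the usual blanks and check standards among the juices. The batch can go on tonight.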